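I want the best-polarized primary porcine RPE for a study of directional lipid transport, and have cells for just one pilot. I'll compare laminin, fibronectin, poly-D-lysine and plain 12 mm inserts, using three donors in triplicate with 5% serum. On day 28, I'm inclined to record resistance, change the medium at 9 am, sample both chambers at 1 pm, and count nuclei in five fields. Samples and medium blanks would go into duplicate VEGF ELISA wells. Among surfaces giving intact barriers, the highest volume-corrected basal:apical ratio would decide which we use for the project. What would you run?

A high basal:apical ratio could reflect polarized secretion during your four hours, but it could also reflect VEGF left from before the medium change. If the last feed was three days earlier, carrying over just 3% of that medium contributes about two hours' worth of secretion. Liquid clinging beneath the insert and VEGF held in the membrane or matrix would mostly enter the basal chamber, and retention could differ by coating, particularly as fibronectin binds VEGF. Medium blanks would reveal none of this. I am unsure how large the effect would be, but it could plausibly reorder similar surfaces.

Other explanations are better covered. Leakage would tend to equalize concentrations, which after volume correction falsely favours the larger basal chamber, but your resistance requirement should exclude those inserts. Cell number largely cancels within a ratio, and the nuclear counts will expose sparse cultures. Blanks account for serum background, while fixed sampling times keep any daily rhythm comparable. Even with carryover removed, could the surface change this score without changing the cells' polarity? Basal VEGF must cross the coating before it is sampled, while apical VEGF need not. A coating that retains it could make well-polarized cells look flat or reversed, favouring plain inserts. That is only a possibility, but with one pilot I would choose a measure that does not depend on it.

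On day 28, record resistance, fix the membranes and cut cross-sections. Stain nuclei and an established basolateral RPE protein such as bestrophin-1, and divide its basolateral intensity per area by its apical intensity per area. Reserve a piece of each membrane for ZO-1 to confirm continuous junctions. Average the triplicates and choose the intact surface with the highest index across donors, letting resistance and morphology decide if the differences fall within donor variation. You can still collect VEGF before fixation, after rinsing both chambers to limit carryover, but only as supporting evidence.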